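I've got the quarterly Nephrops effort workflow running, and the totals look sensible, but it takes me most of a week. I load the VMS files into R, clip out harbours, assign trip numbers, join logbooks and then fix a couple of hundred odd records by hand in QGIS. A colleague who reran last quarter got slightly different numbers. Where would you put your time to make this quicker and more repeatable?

I'd put the time into the QGIS edits, since they are probably both the slowest step and the reason your colleague's numbers differ. Compare last quarter's records before and after editing, and sort the fixes by cause. Most will probably fall into a few types, such as duplicate pings, impossible jumps, harbour boundary errors and logbook dates a day out. Turn the commonest into rules in R, or correct the harbour polygons once.

Put the remaining fixes in a corrections CSV, with vessel, timestamp, action and reason, which the script applies on every run. Don't key it on trip numbers, because those shift. Keep QGIS for viewing flagged tracks.

Next, make everything run from one script in a fresh session, with dated copies of the inputs, settings in one file, code in Git and package versions recorded with renv. Frozen inputs matter because late logbooks can change a quarter's totals. Print record counts, trips and hours after each stage, especially the logbook join, which can silently duplicate rows. The first stage where your counts and your colleague's diverge locates the discrepancy.

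If computing time is still a nuisance, try data.table and save intermediate results. I'd allow about a week for the changes, and call them finished when your colleague reproduces last quarter exactly without help.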